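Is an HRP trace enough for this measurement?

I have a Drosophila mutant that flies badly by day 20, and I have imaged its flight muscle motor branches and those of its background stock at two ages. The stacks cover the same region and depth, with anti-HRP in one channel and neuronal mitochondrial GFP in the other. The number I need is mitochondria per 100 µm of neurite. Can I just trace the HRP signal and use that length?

Most people would trace HRP and divide, and here that is correct. Tracing misleads when length stands in for synaptic health, because aging arbors can persist or grow while their boutons lose Synapsin and dPak. Your denominator is the physical length of neurite, which is just what a membrane label provides. Calculate 100 × mitochondria within the traced branches / length in µm for each fly, and compare the age-related change between genotypes. Report counts and lengths too, so readers can see which one moved.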